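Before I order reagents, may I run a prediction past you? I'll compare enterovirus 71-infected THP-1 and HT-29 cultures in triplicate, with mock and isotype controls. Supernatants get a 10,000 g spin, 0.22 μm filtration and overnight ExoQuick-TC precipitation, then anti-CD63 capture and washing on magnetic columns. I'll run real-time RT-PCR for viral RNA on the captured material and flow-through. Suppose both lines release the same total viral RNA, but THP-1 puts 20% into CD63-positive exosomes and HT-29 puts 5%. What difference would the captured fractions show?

With equal totals, 20% against 5% should give about four times as much viral RNA in the THP-1 captured fraction, so a Ct roughly two cycles lower.

What could blur that? EV71 virions are only about 30 nm across, so they'll pass the spin and filter, and a polymer like ExoQuick will bring many down with the exosomes. If you assayed that pellet, the lines could look much alike. But you then select on CD63, which naked virions lack, and wash. They would have to stick nonspecifically at a level approaching the HT-29 signal to hide the difference. If, say, 1% of the remaining RNA stuck, you'd get roughly 21 against 6, still about 3.5-fold, and your isotype control would reveal that background.

So the prediction holds. With comparable recovery from the two lines, expect about fourfold more captured RNA from THP-1, which good triplicates should resolve. The flow-throughs will look similar, since 80% versus 95% is only about a quarter of a cycle.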